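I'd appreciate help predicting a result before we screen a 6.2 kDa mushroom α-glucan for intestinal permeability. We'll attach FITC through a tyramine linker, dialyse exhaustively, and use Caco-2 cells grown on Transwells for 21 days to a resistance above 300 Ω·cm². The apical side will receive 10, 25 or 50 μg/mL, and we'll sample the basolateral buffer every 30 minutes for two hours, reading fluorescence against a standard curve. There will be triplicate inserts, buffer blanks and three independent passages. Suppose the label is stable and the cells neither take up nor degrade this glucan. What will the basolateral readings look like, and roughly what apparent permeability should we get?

With uptake and degradation excluded, the only route left is between the cells. A hydrophilic 6.2 kDa glucan is too large for the ordinary tight-junction pores, so it can use only the sparse leak pathway, much as a small FITC-dextran does. In good Caco-2 monolayers, that gives a permeability of roughly 10⁻⁸ to 10⁻⁷ cm/s.

Could gaps make it look absorbable? To reach 10⁻⁶ cm/s, leakage would have to be ten to a hundred times higher than this. That is unlikely in 21-day monolayers above 300 Ω·cm², provided you have subtracted the blank filter resistance, and these low micromolar doses should not open junctions osmotically. An occasional damaged insert should stand out from its partners, and measuring resistance again afterwards will help identify it. Free dye could also inflate such a small flux, but exhaustive dialysis and a stable label largely remove that concern.

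The more practical limit is sensitivity. Assuming a 1.12 cm² insert with 0.5 mL above and 1.5 mL below, 50 μg/mL would deliver roughly 4–40 ng in two hours. That is about 3–27 ng/mL, or 0.02–0.2% of the dose, and the lowest dose would give a fifth of that concentration. With at most about one fluorophore per chain for end labelling, you would be measuring low nanomolar or subnanomolar fluorescein, near the limit of many plate readers.

Expect basolateral readings at or just above the buffer blank, with perhaps a shallow, linear, dose-proportional rise that is clearest at 50 μg/mL. Apparent permeability should be around 10⁻⁷ cm/s or lower, independent of dose, indicating a poorly permeable molecule with only background paracellular passage. Extend your standards down to about 1 ng/mL, correct for the volume removed at each sampling, and report an upper bound if the readings fall below your quantification limit.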